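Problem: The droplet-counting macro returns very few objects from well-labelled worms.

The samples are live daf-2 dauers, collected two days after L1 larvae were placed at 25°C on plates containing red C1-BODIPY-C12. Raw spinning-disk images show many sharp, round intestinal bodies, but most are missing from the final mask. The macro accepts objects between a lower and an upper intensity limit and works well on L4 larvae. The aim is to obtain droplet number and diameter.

Likely cause: The upper limit is rejecting lipid droplets. It is useful in late non-dauer larvae, whose brightest objects are gut granules. In newly formed daf-2 dauers, most bright bodies are themselves droplets.

Remedy:

1. Verify the stage from the culture records. Day 0 falls roughly 48 hours after shifting L1s to 25°C. Dye should have been present from L1, because feeding stops in dauer. Use one collection time for all groups, since droplet size peaks near 32 hours.

2. Switch off the upper intensity limit for day 0 samples and inspect the new mask against the raw image.

3. Before trusting the output, run the essential control. Image the same background carrying glo-4 or another mutation that eliminates gut granules. Hold stage, dye, laser power and exposure constant.

4. Keep the bright objects if the control shows a similar pattern, because granules then account for little of it. If the control lacks them, treat them as probable granules and switch to fixed staining for droplet measurements.

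Confirmation: The control argues against granules, while three other checks can point directly to droplets. Fixed BODIPY or Oil Red O should give the same distribution and the same size differences between genotypes. CGI-58::GFP should surround the red bodies. After ultracentrifugation of a lysate, labelled bodies should be recovered in the buoyant triglyceride-rich fraction. Avoid relying on ATGL-1::GFP, which comes off droplets in the absence of CGI-58.

Reporting: Use the term "C1-BODIPY-C12-labelled lipid droplets" and specify the stage and how dye was supplied. The mutant control is qualitative and cannot provide a percentage.

Limits: The evidence is thin beyond these particular conditions. Rerun the control for older dauers, for induction by pheromone or starvation, and for other vital dyes, including Nile Red. Keep treating the brightest spots in L4s and adults as suspected gut granules.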